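Two routes to one endpoint can each make the other look dispensable. I've been reading about annexin A2, a cell-surface protein trimmed by both plasmin and a second protease, probably from the culture serum. The fragments look almost alike, so blocking plasmin seems to achieve little. Its contribution becomes obvious once the other enzyme is blocked too.

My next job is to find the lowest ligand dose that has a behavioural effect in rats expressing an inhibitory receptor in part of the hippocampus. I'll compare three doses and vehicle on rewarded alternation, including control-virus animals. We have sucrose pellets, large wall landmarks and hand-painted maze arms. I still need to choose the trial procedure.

The ligand is my plasmin inhibitor, and a correct choice is my fragment. The second route is probably recognising each arm by its paint, texture or odor. If I leave that open, an effective dose could look inactive and I'd choose too high.

Wiping would block only the odor, so I'll run a rotated condition beside the standard one. I'll use a symmetrical cross, turned unpredictably by 90° or 180° between sample and choice, with no angle, direction or sample side used more than twice running. North is always blocked, the start is always south, and the room location opposite the sample is rewarded. Dosing begins only after about twelve standard sessions and at least four drug-free rotation sessions.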